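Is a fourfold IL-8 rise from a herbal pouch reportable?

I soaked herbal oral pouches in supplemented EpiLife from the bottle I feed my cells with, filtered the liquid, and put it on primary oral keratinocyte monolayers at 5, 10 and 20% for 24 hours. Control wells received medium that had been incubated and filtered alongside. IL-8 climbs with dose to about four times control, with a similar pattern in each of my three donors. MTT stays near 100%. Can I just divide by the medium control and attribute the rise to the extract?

Yes, your medium control is the right denominator.

That calculation goes wrong when the extraction liquid differs from what the control cells receive. Artificial saliva is the case to remember. Even a salt-only recipe at 5–20% can raise IL-8 in oral epithelial monolayers, sometimes by roughly 15-fold, with normal viability. Anyone using it needs to titrate blank saliva before settling on a recipe, percentage and model.

You extracted in the cells' own medium, however, and handled the control medium the same way. Going from 5% to 20% adds more pouch material without introducing another vehicle. There is no saliva effect to measure, so proceed with the ordinary analysis.

1. Check that the ELISA readings lie within the standard curve, and multiply each by its dilution factor. Dilute and rerun any that exceed the top standard.
2. Average the replicate wells for each condition within each donor. Your biological sample size is three, however many wells you plated.
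3. For each donor and dose, calculate fold change as IL-8 with extract divided by IL-8 with control medium.
4. Test the dose trend on log concentrations, with donor as a blocking factor, because baseline secretion often varies between people.
5. Plot each donor's values, and report absolute concentrations, fold changes and MTT together. Give the pouch mass per volume, extraction time and temperature, and state that extraction was in culture medium.

You can conclude that the pouch extract increased IL-8 release dose-dependently, to about four times control, at doses that did not reduce MTT viability. The two readouts are compatible, since living cells can secrete plenty of IL-8 without losing metabolic activity.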